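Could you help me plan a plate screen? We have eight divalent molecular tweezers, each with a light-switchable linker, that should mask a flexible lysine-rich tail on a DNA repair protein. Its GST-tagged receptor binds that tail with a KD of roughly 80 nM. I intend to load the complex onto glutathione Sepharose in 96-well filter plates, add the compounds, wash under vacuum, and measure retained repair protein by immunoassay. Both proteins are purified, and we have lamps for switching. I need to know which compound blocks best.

Make the comparison in solution, by fluorescence anisotropy. Tweezers of this kind can adsorb to glutathione Sepharose, which may deplete them or tether prey to the resin. Your plates could therefore miss good inhibitors and reward whichever one stays off the beads. Loading the complex first is also risky, because tweezers may fail to displace a partner bound that tightly.

1. Order a Cy5-labelled peptide spanning the tail now, since synthesis takes time.

2. Meanwhile, incubate bait-free resin with repair protein and each compound. Lasting yellow colour or extra retained protein rules out the plate assay for that compound, which remains a candidate.

3. Titrate receptor to saturation into 50 nM peptide in PBS with matched solvent to obtain the uninhibited KD.

4. Preincubate fresh peptide with each compound at one shared, soluble concentration, starting near 20 µM. Run the isomers separately, using 520 nm for E and 365 nm for Z if your linkers are arylazopyrazoles.

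5. Only then titrate receptor, from a stock containing the same peptide and compound concentrations. Standardise the timing and watch for drift.

6. Fit r = r0 + (rmax − r0) × [S − √(S² − 4Fx)]/(2F), with S = F + x + KD. F is total peptide, x is total receptor, and r0 and rmax are the free and saturated anisotropies.

7. Divide each apparent KD by the uninhibited value and keep the largest reproducible shift. This ratio is neither an IC50 nor a Ki. Extend curves that do not saturate, and call compounds tied if their confidence intervals cannot separate them.

Record total intensity, include a free-dye control, and check for aggregation. Quenching alone does not show competition.

The supporting evidence is narrow, and the assay detects inhibitors better than it orders them. Confirm with full-length proteins on your plates wherever the resin control is clean.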